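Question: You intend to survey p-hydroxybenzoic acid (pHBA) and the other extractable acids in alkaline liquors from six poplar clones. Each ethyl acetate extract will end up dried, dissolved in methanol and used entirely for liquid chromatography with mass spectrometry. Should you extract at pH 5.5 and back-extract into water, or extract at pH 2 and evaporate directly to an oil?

Model answer: Strong acidification sends many acids into the solvent together. That becomes costly when the mixture is afterwards neutralized and fed to an organism, since every acid adds to the salt. Poplar oil can require some four ammonium ions per pHBA, which probably helps to explain its poor conversion by bacteria. Feeds are therefore better made by the pH 5.5 route and judged by their cation-to-substrate ratio.

That harm requires living cells, and these samples go only into an instrument, without any base being added. Moreover, the accompanying acids are among the things to be measured. At pH 5.5 the stronger ones would be almost wholly ionized and would tend to remain in the liquor, distorting the survey.

Extract at pH 2, evaporate, and dissolve the oil in methanol for analysis.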